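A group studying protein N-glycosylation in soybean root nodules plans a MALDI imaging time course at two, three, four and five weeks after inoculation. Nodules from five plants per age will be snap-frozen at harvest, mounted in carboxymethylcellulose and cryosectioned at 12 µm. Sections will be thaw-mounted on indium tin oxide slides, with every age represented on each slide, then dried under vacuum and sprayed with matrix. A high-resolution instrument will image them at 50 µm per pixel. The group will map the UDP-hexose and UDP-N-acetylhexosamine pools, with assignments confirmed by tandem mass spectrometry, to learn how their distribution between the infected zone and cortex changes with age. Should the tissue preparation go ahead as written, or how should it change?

The preparation has to preserve small, water-soluble metabolites in place, so the main questions concern loss, movement and unequal handling.

The interest in N-glycosylation might suggest fixation, solvent washes and PNGase F digestion. Those steps serve the imaging of protein-bound glycans, however. The targets here are free nucleotide sugars, which washing could extract or displace, so unfixed, unwashed sections are appropriate.

Enzymatic turnover is a more plausible concern, since nodules are metabolically active and thaw-mounting briefly warms them. But snap-freezing arrests metabolism at harvest, and a 12 µm section dries quickly, leaving little time for reaction. Heat inactivation of whole nodules would bring its own risk of damaging cells and redistributing their contents. Some turnover remains possible, particularly if early sections are rewarmed as later ones join the slide, but that calls for careful handling rather than a different method.

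Diffusion during mounting or spraying could blur the boundary between tissues. With vacuum drying and a fine spray, it should be small relative to the infected zone and surrounding cortex, although 50 µm pixels will not reliably separate thin cortical layers. Carboxymethylcellulose is compatible with MALDI and mostly stays outside the tissue.

Slide-to-slide variation should not mimic an age effect, because every slide carries every age. Ion suppression may differ between zones, which limits how far intensity can be read as concentration, but it does not favour another way of freezing or sectioning. Isomers such as UDP-glucose and UDP-galactose will overlap, which is acceptable because the stated targets are pools.

The tissue preparation should go ahead as written, with the one precaution of keeping mounted sections cold until the completed slide is dried. It is likely to yield interpretable maps of both pools across the four ages, with good confidence for broad zonal patterns and less for small intensity differences.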